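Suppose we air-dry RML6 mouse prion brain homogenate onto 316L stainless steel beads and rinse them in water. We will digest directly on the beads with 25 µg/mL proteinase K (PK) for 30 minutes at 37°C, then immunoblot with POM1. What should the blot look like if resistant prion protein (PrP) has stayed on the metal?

Each bead starts with normal and disease-associated PrP. In suspension, PK destroys the first and trims the second by roughly 6–8 kDa. On these beads, normal PrP still disappears, but resistant PrP survives as weaker bands at the undigested positions. Size therefore cannot separate contamination from failed digestion.

Persistence can, although the two criteria have never been formally compared. Treat uninfected beads identically, and confirm that PK removes their strong signal and shifts free infected homogenate. Then count whatever survives on the infected beads as resistant PrP, without requiring a shift.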